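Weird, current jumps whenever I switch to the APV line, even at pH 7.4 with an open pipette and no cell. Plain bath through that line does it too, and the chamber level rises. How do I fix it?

Most likely that line flows faster than the others. The rising bath wets more of your ground electrode and shifts its potential, which appears as a current jump. Since plain bath does it too, APV isn't the cause.

Work through these in order:

1. Confirm it by stopping perfusion and gently adding bath by hand with an open pipette in place. If the current shifts, level is the culprit.
2. Match the flows. Collect from each line for a minute, then lower the APV reservoir or tighten its regulator until they agree, typically at 1 to 2 mL/min. Keep reservoirs equally filled, and set the suction to skim continuously.
3. Stabilise the ground. Rechloride the wire or use a fully submerged Ag/AgCl pellet, keeping bare silver and solder dry. If it stays sensitive, put it in a separate well, connected through a 3 M KCl agar bridge near the outflow.
4. If changing the level does nothing, flush the line to clear bubbles and old solution, and check for salty leaks. Then switch with the tubing clamped. A jump without flow points to electrical pickup, so ground the valve housing.

Just 1 mV across a 5 MΩ open pipette gives 200 pA, so any residual jump should be much smaller in whole-cell. Check with a bath-to-bath switch before applying APV.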